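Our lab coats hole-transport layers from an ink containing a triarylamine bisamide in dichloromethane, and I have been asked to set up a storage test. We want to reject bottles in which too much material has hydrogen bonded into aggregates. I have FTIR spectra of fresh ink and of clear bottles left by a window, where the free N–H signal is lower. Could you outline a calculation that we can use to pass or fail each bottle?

For exposed ink, this signal can show that bonding is below your limit, but cannot show that it is above. Daylight can oxidise triarylamines in chlorinated solvents. Each radical cation may perturb several molecules, apparently by mixed-valence association, so the signal can drop far more than radical content suggests. Subtracting that content is invalid.

1. Keep a wrapped bottle of the same batch at the same temperature.
2. Work out α = 1 − A/(cℓε), with A the free N–H area, c the total molarity, ℓ the cell thickness and ε the integrated absorptivity of unassociated neutral bisamide. For exposed bottles, enter α as a maximum.
3. Flag bands near 3200 and 1566 cm⁻¹ as oxidation, which deserves its own specification.
4. Attribute a failure to light-induced aggregation only when bands near 3290 and 1655 cm⁻¹ exceed the wrapped bottle's and prompt scattering confirms it.

The supporting evidence is narrow and may not transfer to your ink. Expose a fresh aliquot and see which bands track EPR and the absorption near 820 nm before fixing your criteria.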